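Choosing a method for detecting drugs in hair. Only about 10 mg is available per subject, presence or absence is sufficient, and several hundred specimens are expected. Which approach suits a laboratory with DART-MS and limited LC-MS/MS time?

I'd screen extracts by DART, using MS/MS or high resolution, and reserve LC-MS/MS for confirmation. Extraction lets one 10 mg specimen serve both.

1. Wash briefly with dichloromethane, water and methanol, keeping the last wash to check external contamination.
2. Dry, pulverise, add deuterated standards, and extract overnight in 0.5 mL methanol at 40 °C.
3. Reserve half. Gently evaporate the rest, acidified to retain amphetamines, redissolve in 25 µL, and spot 3 µL onto mesh.
4. Confirm all positives and about 5% of negatives.

First test known positives near your cutoffs, typically 0.5 ng/mg for cocaine and 0.2 ng/mg for opiates and amphetamines, because DART sensitivity may be marginal. If it falls short, or you need cannabis or single exposures, use short LC-MS/MS runs or outsource.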